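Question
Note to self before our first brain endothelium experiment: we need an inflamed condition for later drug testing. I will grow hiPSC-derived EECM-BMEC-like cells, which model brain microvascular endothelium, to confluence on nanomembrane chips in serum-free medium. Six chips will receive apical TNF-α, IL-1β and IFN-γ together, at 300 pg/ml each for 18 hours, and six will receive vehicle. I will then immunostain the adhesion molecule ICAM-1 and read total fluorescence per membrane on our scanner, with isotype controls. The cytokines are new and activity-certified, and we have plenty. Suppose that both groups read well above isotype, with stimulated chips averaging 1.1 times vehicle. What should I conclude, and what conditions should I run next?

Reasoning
A ratio of 1.1 invites the conclusion that 300 pg/ml was too weak, since endothelium is often stimulated at nanograms per millilitre. Inactive cytokine is unlikely with new, certified stocks, and 18 hours is ordinarily ample for ICAM-1 induction. Failed staining does not fit signals well above isotype. Underdosing remains possible, but these three cytokines reinforce one another, and hundreds of picograms can be a substantial stimulus.

High resting expression is another candidate. As a matter of background knowledge, these cells express ICAM-1 constitutively, which fits the vehicle signal and would limit the fold change. However, they are also known to raise it in response to cytokines, so baseline alone is an incomplete explanation. Scanner saturation could flatten the difference, but should be apparent in the raw readings.

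The measurement itself leaves a larger gap. Total fluorescence is roughly cell number multiplied by signal per cell, and confluence was established only before treatment. TNF-α with IFN-γ can kill or detach endothelium, and serum-free medium offers little survival support. Loosened cells on a nanomembrane could then be lost during staining. If 40% remained, each nearly three times brighter, the scanner would report about 1.1. Isotype controls would not reveal this, and six replicates would simply reproduce it. The result could therefore reflect too much stimulation, in which case raising the dose would produce an injury model useless for drug testing.

No conclusion of weak activation is justified. Induction masked by cell loss is the working explanation, held with only moderate confidence, and the existing chips can test it. They should be counterstained for nuclei and imaged for cell density, coverage and ICAM-1 per cell. Sparse, bright cells would confirm it, whereas complete monolayers with unchanged staining would refute it and justify higher doses.

Unless that inspection shows intact monolayers, the next run should go downward, using vehicle and 10, 30, 100 and 300 pg/ml of each cytokine for 18 hours, imaged the same way. The condition to adopt is the lowest dose that clearly raises ICAM-1 per cell while preserving confluence.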